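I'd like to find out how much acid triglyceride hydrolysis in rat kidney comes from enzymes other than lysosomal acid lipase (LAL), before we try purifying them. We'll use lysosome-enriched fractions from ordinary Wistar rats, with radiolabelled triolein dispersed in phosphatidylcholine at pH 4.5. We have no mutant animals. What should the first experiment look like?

Build it around the LAL inhibitor Lalistat 2. A phosphatidylcholine emulsion can give nearly normal rates in liver fractions lacking LAL, yet LAL still supplies most of the wild-type signal there. You could therefore end up purifying LAL itself, and kidney needs its own check.

Using 300 µM triolein and 45 µM phosphatidylcholine, run three matched reactions containing vehicle, 20 µM Lalistat 2 or 20 µM orlistat, a broad lipase inhibitor. Activity that resists Lalistat but yields to orlistat is your target. If Lalistat changes little, phosphatidylcholine alone will do. If it inhibits substantially, include it in your assays throughout purification.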